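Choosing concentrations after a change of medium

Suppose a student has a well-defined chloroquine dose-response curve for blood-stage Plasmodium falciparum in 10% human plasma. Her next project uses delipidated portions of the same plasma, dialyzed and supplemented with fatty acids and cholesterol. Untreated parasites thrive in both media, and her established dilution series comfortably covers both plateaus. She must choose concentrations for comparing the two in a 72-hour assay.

Keep the established series, run both media together, and compare the fitted IC50 values as usual. Planning for a drop is appropriate with fosmidomycin, which blocks isoprenoid synthesis. There, even 10% plasma offers a partial bypass, probably through geranylgeraniol salvage, and delipidation is tentatively expected to cut the IC50 to a third. Some bypass remains in both delipidated plasma and lipid-rich albumin. This student's drug is chloroquine, which disrupts heme detoxification, a process that salvaged prenols do not restore. Her ordinary paired curves will reveal any unrelated medium effect.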